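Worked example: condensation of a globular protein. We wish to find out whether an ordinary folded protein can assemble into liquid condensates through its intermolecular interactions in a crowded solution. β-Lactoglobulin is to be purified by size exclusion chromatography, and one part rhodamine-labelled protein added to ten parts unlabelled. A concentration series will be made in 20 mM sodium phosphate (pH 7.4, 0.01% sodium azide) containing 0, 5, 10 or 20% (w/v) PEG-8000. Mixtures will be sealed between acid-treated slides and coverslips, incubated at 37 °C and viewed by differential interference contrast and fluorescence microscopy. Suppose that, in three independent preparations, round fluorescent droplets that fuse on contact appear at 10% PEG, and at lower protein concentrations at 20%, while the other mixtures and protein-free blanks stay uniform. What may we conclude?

The obvious reading is that β-lactoglobulin forms liquid condensates when crowded. Fluorescence places the protein in the droplets, their round shape and fusion indicate a liquid, and the uniform blanks show that PEG and buffer do not form them alone.

Could PEG be a building material of the droplets as well as a crowder? To undo our reading, it would have to bind the protein strongly enough to bridge molecules together. Merely being present inside would not suffice, since any phase separation leaves some polymer in both phases. PEG is uncharged, highly hydrated and generally excluded from the surfaces of folded proteins, so bridging is unlikely. Exclusion instead favours protein–protein contact, and predicts the lower protein threshold seen at 20% PEG. Measuring PEG partitioning would refine the droplets' composition, but we are asking only whether they form under crowding.

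The first reading therefore holds. β-Lactoglobulin reproducibly assembles into liquid condensates at pH 7.4 and 37 °C in 10–20% PEG-8000, and greater crowding lowers the protein concentration required.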